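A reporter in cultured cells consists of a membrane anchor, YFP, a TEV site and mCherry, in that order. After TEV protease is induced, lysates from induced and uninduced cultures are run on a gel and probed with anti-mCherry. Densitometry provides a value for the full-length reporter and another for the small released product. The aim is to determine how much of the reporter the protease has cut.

Each cut converts one precursor into one free mCherry, but the blot need not register them equally. Let free mCherry give k times the precursor's signal per molecule. Product signal P then represents P/k in the units of precursor signal U, so the cleaved fraction is

f = (P/k)/(P/k + U) = P/(P + kU).

The plain band ratio silently sets k to 1. Yet free mCherry can respond so weakly that this ratio is fivefold or more too low, despite crisp bands. With k = 0.1, an apparent 15% would mean 64%.

Support for this effect is limited, so find your own k. Blot equal amounts of fully cut and uncut reporter together, and divide the first signal by the second.

Every cut also leaves one YFP fragment, so an unbiased anti-GFP blot should give the same f. So should 1 − U(induced)/U(uninduced), given equal reporter loading and no other degradation. Finally, permeabilize the cells and image the fraction of mCherry released, which bypasses transfer. Until confirmed, the plain ratio remains a potentially large underestimate.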